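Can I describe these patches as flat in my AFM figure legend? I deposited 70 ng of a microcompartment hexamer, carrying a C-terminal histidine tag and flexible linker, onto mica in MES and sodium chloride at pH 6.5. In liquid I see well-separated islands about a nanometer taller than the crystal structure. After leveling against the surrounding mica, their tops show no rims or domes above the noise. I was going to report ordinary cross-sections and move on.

Protein sheets that adhere directly to mica can be pulled flat, so the meaning of a level profile depends on how the sheet is attached. The worry arises when someone removes a cationic tag, loses adsorption, and gets it back with magnesium and much more protein. In that case it is worth imaging again with the tag on.

Your protein still has its tag and linker, in a mildly acidic buffer that lets histidines bind without divalent ions. The extra height also fits a layer held slightly off the surface. You already have conditions that leave room for bending, and some proteins simply stay flat under them.

Go ahead with your analysis. Keep the islands masked out when fitting the background, draw sections in more than one direction through several patches, and use individual scans, since the patches can change over minutes. Report the layer height and noise level along with the construct and buffer. A legend saying that the patches were flat on mica under these conditions is justified, and it makes no claim about their shape in cells.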